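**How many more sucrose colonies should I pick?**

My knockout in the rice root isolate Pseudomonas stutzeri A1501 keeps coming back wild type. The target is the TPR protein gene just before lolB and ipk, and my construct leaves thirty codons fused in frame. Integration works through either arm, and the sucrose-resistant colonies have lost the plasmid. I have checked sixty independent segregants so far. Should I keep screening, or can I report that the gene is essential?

**Best answer**

Screening more colonies assumes that an in-frame deletion leaves the neighbors working, and it may not. Yours could remove an internal promoter or destabilize the message for lolB and ipk, which are essential. Your 95% upper bound is already about 3/60, or 5%, against an ideal half, so change the allele.

Put aacC1 with its own promoter between your existing arms, reading toward lolB. Use a version without a trailing terminator, and preserve lolB's start codon and ribosome-binding site. Counterselect on sucrose containing gentamicin. Then check that both the plasmid and all intact target copies are gone, since single crossovers are resistant too. Do not flip the marker out afterward, because its promoter may be keeping the strain alive.

This design has precedent at the matching P. aeruginosa locus, although the support is only qualitative and the mechanism is untested. Compare downstream transcripts with wild type, and complement any phenotype with the target alone. If replacement also fails, express lolB and ipk elsewhere and retry before reporting essentiality.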